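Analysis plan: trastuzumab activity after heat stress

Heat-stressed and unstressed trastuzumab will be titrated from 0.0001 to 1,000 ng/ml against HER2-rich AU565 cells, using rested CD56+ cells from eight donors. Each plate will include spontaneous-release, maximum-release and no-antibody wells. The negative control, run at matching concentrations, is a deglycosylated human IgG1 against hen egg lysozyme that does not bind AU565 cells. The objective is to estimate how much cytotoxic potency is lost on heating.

Use the negative-control wells as background and carry out the standard paired potency analysis. Deglycosylated controls need different handling when they recognise the target, because cells coated with them can still be killed by sensitive primary effectors. This control recognises lysozyme and leaves the targets uncoated, so that route to killing is absent.

Specific lysis will be computed as 100 × (sample − spontaneous release)/(maximum − spontaneous release). Routine plate acceptance will cover replicate agreement and agreement between the negative-control and no-antibody wells. The mean control lysis for each donor's plate will then be subtracted from both trastuzumab series.

Each series will be fitted with a four-parameter logistic model and inspected for upper and lower plateaus. The primary outcome will be stressed minus unstressed log EC50 within each donor. These differences will be averaged and back-transformed to give a fold loss of potency with a 95% confidence interval. The within-donor ratio of maximum lysis will be the secondary outcome.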